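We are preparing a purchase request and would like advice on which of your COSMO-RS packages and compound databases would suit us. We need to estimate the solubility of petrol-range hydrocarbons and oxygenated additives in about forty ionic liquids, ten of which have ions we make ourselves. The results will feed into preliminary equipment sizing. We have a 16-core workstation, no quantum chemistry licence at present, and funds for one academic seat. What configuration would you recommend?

I'm not a vendor, so please confirm current terms in a quotation, but I would request one academic seat of SCM's Amsterdam Modeling Suite with both COSMO-RS and ADF. Your ten in-house liquids decide this, because new ions need quantum chemical calculations at the level used for the database.

The request should cover:

1. COSMO-RS, including activity coefficients and liquid-liquid equilibria.
2. ADF, licensed for all 16 cores, with conformer generation. Your workstation is ample, and typical ions take minutes to hours per conformer.
3. The ADFCRS general and ionic liquid databases. Send your compound list so that coverage can be confirmed.

The main alternative is BIOVIA COSMOtherm with COSMObase, COSMObaseIL, COSMOconf and TURBOMOLE. It is more widely used in the ionic liquid literature, so choose it if matching published work matters and the whole bundle fits your budget. Have that quotation cover BP-SVP-AM1 as well as BP-TZVP and BP-TZVPD-FINE, since in diethyl phosphates the cheapest level can be closest for hydrocarbons and FINE for alcohols and ethers. That may not hold for your liquids, so check all three against measurements by solute family. If neither package is affordable, ORCA with openCOSMO-RS is free for academic use, but needs more scripting and validation for ions.

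Before ordering, ask for a trial and run one of your own ions, plus five to ten systems with measurements in the free NIST ILThermo database. Include an alkane, an aromatic, an alcohol and an ether. Rankings are usually better than absolute solubilities, which can be out by a factor of two or more, so reserve some money for measuring your best two or three liquids before sizing equipment.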